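# Omitting aggregate BMP4 when germ cell induction is poor

Added BMP4 can suppress primordial germ cell-like cell (PGCLC) formation after a preinduction containing BMP4 and CHIR99021. In one northern white rhinoceros induced pluripotent reporter line, the PGCLC percentage falls as aggregate BMP4 rises. The usual 200 ng/ml works poorly, whereas omitting it gives up to about 40% on day 4.

Preinduction may supply all the BMP needed, or the aggregates may make their own. Neither explanation has been shown, so do not substitute a BMP inhibitor for omission. Whether absolute yield also improves is not established.

The usual dose works well in southern white rhinoceros embryonic stem cells. The benefit of omission is not established for other clones, for other species, or after a BMP4-free preinduction.

For a workable starting protocol, use Advanced RPMI 1640 with 10% knockout serum replacement, 1× nonessential amino acids and 1× GlutaMAX. Preinduce on fibronectin for 24 hours with 10 ng/ml BMP4, 6 µM CHIR99021 and 10 µM Y-27632. Aggregate 6,000 cells per low-attachment U-bottom well in the same base medium, with or without 200 ng/ml BMP4. Add 100 ng/ml SCF, 50 ng/ml EGF, 10 ng/ml LIF, 10 µM Y-27632, 2.5 µM endo-IWR1, 10 µM forskolin and 10 µM bpV(HOpic). Keep IWR1 and forskolin, since removing either lowers induction when BMP4 is present.

Never use BMP4-free aggregates as the negative control, because they may hold your best PGCLC population. Count cells positive for both BLIMP1 and OCT4 reporters, setting the BLIMP1 gate on undifferentiated cells and the OCT4 gate on reporter-free cells. Without a reporter, sort cells positive for both CD9 and ITGA6, but in northern white rhinoceros clones expect only a quarter to a half to be PGCLCs. Confirm identity by staining for SOX17, TFAP2C and OCT4.

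To check a new clone, split one preinduced batch among zero, intermediate and 200 ng/ml aggregate BMP4. On day 4, compare PGCLC percentage and yield (positive fraction × live cells per aggregate).

- If zero wins, confirm identity, repeat and adopt it.
- If added BMP4 wins, keep that dose.
- If all are poor, revisit preinduction and WNT inhibition.

If you cannot run the comparison, keep BMP4 for a line that already induces well or whose preinduction lacks it. For a line that induces poorly after preinduction with BMP4 and CHIR99021, leave BMP4 out of the aggregates first.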